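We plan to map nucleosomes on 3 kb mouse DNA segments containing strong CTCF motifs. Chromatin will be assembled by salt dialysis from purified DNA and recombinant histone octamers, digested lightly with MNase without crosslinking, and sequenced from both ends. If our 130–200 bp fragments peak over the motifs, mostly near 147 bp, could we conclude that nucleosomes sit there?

Naming a particle from its length goes wrong when the sample holds another of similar size. That can happen at these motifs in native cellular chromatin, where bound CTCF sites may yield 122–137 bp fragments and factor may be counted as nucleosome. Labs differ on this, so work in cells calls for checking lengths, a separate 162–188 bp flanking profile, and ChIP.

That confusion requires the factor to be present, though. Your assembly contains only DNA and histones, so there is no CTCF complex to protect anything. Keep your usual window, plot the midpoints, and read the peak as nucleosomes positioned over the motifs in your reconstituted chromatin.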